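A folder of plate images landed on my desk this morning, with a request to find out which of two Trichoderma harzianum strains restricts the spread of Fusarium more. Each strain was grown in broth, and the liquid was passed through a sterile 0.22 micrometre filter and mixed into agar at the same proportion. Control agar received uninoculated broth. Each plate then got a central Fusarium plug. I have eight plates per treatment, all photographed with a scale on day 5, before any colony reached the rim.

Most people would start by outlining the colonies and comparing their areas with the controls. Before doing that, I want to be sure that a view from above captures what I have been asked about.

It can fail when living Trichoderma invades another colony and the question is how much has got in. The invader may travel along the agar beneath its host or become denser without gaining area. For that job, I would harvest the whole colony and measure Trichoderma copies by absolute qPCR with specific primers.

These plates received only filtered liquid, though. The filter removed hyphae and spores, so no Trichoderma is growing on or under the Fusarium. The request concerns spread, and the images show it directly. I will use the areas.

First, I will code the filenames so that I cannot tell the treatments apart while tracing. I will calibrate each image against its scale and check for contamination.

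Second, I will trace the outer margin of each colony, using the same rule for faint edges every time, and subtract the area of the starting plug.

Third, I will average the control areas to get C. For each treated plate with area T, inhibition is 100 × (C − T)/C. I will label this as inhibition of area, because diameters would give different percentages.

Fourth, I will plot every plate and estimate the difference between the two filtrates with a confidence interval. I need to ask how many independent broth cultures were used. If there were several per strain, I will average plates within each culture and use cultures as replicates. If there was only one, the conclusion applies to those two batches.

Finally, I will report which filtrate, if either, left the smaller colonies at day 5 at this concentration. The photographs contain all the measurements I need.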